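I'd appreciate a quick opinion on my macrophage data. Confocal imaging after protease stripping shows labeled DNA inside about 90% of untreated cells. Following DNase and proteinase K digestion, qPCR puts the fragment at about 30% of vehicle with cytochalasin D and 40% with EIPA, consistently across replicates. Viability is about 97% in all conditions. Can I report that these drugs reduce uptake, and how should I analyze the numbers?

Yes, the ordinary reading applies. Bulk inhibitor data mislead when competent cells are rare, because DNA leaking into a few damaged cells can then outweigh all genuine uptake. Nine in ten of your cells already take up DNA, so slight leakage would barely move the ratio.

Normalize the fragment to a genomic reference, compare each treatment with its matched vehicle on the log scale, and report fold changes with confidence intervals across biological replicates. Two independent inhibitors agree, so you can describe the uptake as actin-dependent and consistent with macropinocytosis.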